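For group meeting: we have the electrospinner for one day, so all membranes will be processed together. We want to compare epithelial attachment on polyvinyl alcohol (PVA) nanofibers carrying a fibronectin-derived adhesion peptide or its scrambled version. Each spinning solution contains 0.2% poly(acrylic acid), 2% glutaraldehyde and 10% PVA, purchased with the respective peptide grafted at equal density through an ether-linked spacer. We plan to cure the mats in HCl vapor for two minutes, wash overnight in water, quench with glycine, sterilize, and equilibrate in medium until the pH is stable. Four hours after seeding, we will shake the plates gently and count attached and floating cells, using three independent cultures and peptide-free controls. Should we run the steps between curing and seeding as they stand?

The first concern is whether the peptide survives processing, since an overnight wash would extract much of a peptide that was merely blended into PVA. Here it is covalently grafted, and an ordinary ether linkage should withstand both two minutes of HCl vapor and the wash. That exposure is also far too mild for appreciable hydrolysis of the peptide backbone.

Glutaraldehyde can react with peptide amines as well as with PVA. During the cure, however, strong acid protonates those amines while catalyzing acetal formation with the vastly more abundant hydroxyls. Washing then removes free crosslinker before the mats reach neutral medium, and glycine caps the remaining tethered aldehydes, which could otherwise harm cells or anchor proteins. The order of these steps is therefore right. Bound glycine adds some charge, but it supplies no adhesion motif and is common to all the mats.

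Poly(acrylic acid) deserves attention because it can hold acid and bind the divalent cations that integrins need. Equilibration to a stable pH deals directly with its acidity and with residual HCl. It makes up under 2% of the solids, so a milligram of mat could bind only about 0.1 µmol of calcium, against 1 to 2 µmol of divalent cations in a milliliter of typical medium. Those sites will also be loaded during equilibration, before cells arrive.

Sterilization and soaking could alter fiber swelling or background adhesion, but the mats are processed together, and the scrambled peptide matches composition and grafting density. The peptide-free mats will show any attachment due to the treated polymer or adsorbed medium components. Counting both attached and floating cells also guards against unequal seeding.

None of these effects is likely to create or conceal a sequence-specific difference. The steps between curing and seeding should be run as they stand.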